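A protein chemist would assume that boiling in detergent ends a reaction. Yet SpyCatcher and SpyTag, two partners that bond permanently, can apparently keep joining in the stored sample, possibly because one refolds. A gel run later then overstates how much had coupled.

Similarly, an HIV vaccine protein that survives well in warm buffer can lose all detectable antibody binding within days in a carbomer-lecithin adjuvant, an additive that boosts immune responses. The cause is unknown.

In both cases, a sample changes while waiting, according to what it waits with.

Exercise.

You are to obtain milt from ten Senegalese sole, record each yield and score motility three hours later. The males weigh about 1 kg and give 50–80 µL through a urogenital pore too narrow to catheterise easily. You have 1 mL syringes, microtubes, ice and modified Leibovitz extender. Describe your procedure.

Solution. The sperm correspond to the proteins, and their troublesome companion is urine, which probably activates them prematurely. Measuring the milt first would allow minutes of damage and make the males look worse than they are. An adjuvant can be swapped, but urine is practically impossible to exclude, so it must be diluted on arrival.

Preload 200 µL of extender, four times the lowest expected yield, and keep it at the tip. Massage the testes, press towards the pore, and draw every drop straight in, contaminated or not. Mix gently. The yield is the final reading minus 200 µL. Top up until the extender totals four times that yield, and refrigerate at 4 °C.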